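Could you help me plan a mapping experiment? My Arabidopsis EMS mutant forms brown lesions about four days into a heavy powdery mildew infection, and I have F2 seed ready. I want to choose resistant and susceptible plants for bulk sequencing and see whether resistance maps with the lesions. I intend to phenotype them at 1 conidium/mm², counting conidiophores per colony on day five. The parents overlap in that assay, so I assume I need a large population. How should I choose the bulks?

First, retest the parents at about 100 conidia/mm² and count conidiophores per mm² on day seven. Light inoculation can postpone lesions beyond day five and conceal any accompanying resistance, so your current assay could fill the bulks at random, however many plants you screen.

Inoculate three-week-old plants together, checking deposition on agar-coated coverslips. Stain one leaf from each of at least ten plants per parent with trypan blue. Count mature conidiophores in five random 0.16 mm² fields, including dead or bare ones. Since colonies merge, divide the total by 0.8 mm². Keep your sparse assay alongside to detect earlier effects, and confirm that uninoculated plants remain free of lesions.

These settings are starting points, so check that lesions precede harvest by about three days.

If the parents separate in independent inoculations, score the F2 the same way, with both parents in every batch. Build the bulks from the extremes of sporulation, recording lesions separately. A shared map position would support a common genetic basis without proving that necrosis causes resistance.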